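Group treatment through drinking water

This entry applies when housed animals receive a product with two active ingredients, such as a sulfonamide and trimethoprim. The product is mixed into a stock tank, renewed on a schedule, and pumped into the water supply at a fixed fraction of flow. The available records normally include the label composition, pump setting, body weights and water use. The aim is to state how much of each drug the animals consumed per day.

Measure every ingredient where the animals drink. The label ratio may not survive the journey, and trimethoprim can fall to around a twentieth of target while the sulfonamide arrives almost in full.

1. Divide each drinking-water target by the pump fraction to obtain its stock concentration. A 4% setting requires 25-fold strength. Use published solubility only as a warning, because delivery can be lower than even a saturated stock would provide.
2. Hold trial stock in the site's water, at site temperatures, for a whole renewal interval. A brief test misses late deposits. Even fresh, uniform stock with organic diluent can underdeliver, so continue whatever its appearance.
3. Assay all ingredients in the stock and at several drinking points before every renewal and about 1, 4, 8 and 12 hours after it. A well-delivered drug can need half a day to approach target.
4. Calculate recovery as measured concentration divided by target. If both drugs start low, the pipes are probably filling. If one stays low, it is being lost selectively, and comparing stock with drinkers shows where.
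5. Calculate each daily dose (mg/kg) as the sum of concentration (mg/L) × water intake (L/kg) over the intervals. Mark any unassayed ingredient "not determined", because inference could greatly inflate it. Footnote its nominal dose with that warning.
6. Look for deposits daily. After treatment, flush and continue sampling, since trimethoprim can persist for three days or more.
7. If recovery is poor, dilute the stock and raise the pump fraction, or change formulation. Repeat the assays, as neither remedy is assured.
8. Check plasma before attributing an effect to both drugs, because swallowed drug may not reach the blood.

The evidence covers few conditions, and precipitation is a likely but unconfirmed cause. Never apply a standard loss factor. Reserve the label ratio for direct dosing or systems where assays show that it holds.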